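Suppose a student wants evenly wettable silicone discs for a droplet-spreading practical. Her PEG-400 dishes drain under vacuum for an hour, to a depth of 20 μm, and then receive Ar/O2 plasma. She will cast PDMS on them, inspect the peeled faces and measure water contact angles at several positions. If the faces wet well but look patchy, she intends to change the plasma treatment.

**Question 1. When would the liquid layer be the first thing to correct?**

It comes first when PEG-400 has been drained only briefly and remains deeper than about 50 μm. Plasma leaves an incomplete skin on such a layer, and the casting repels water much as untreated silicone does. The remedy then is an hour of vacuum draining, down to about 30 μm or less.

**Question 2. Does that describe her dishes?**

It does not. Hers get the full hour and reach 20 μm. Draining might help by bringing the skin onto the dish floor or by drawing off gas or water. That question remains open, but her preparation covers both possibilities.

**Question 3. What should she do about patchy faces?**

She should change the plasma, as she intends. Ar/O2 skins stay patchy even on properly drained PEG, whereas a sufficiently thick ethylene film gives a more uniform face. She should keep her draining routine and apply 10 minutes of 50 W argon, about 200 nm of ethylene plasma polymer, and 15 more minutes of argon.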